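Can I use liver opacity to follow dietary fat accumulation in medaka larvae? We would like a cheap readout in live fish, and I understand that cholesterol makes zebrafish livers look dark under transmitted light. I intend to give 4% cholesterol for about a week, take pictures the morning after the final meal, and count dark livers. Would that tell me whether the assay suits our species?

That timing could make a usable assay look poor. In zebrafish fed 4% cholesterol from 6 to 13 days post fertilization, about a quarter to a third of livers still look clear on day 14, with or without a day's fast. After 48 hours without food, on day 15, almost all are dark and control livers remain clear. For medaka, this is a reason to test the longer schedule.

Split one batch of siblings between food with 4% added cholesterol by weight and identically prepared food without it. Feed twice daily for about a week, then fast both groups for 48 hours. Photograph coded larvae at constant exposure and white balance, and express the liver's mean gray value relative to adjacent muscle.

Then stain with Oil Red O, since you need to establish that darkness tracks lipid in your species. Even adult zebrafish do not reliably get fatty livers after two weeks on this diet and a three-day fast.

Start with that small 48-hour pilot, and adopt opacity if the diets separate cleanly and the stain agrees.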